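A haze can gather where octanol containing silica nanoparticles meets water. The particles have sunk, probably clumped by water entering the oil, and may rest against the interface without entering it. A stiffness measurement nevertheless registers them as an adsorbed layer.

Marine microalgae grown with selenite pose a related difficulty. Some of it coats their surfaces, resists salt-water rinsing and is later measured as cell contents. Washing several times with phosphate lowers this contribution. Both methods add what lies outside a boundary to what lies within it.

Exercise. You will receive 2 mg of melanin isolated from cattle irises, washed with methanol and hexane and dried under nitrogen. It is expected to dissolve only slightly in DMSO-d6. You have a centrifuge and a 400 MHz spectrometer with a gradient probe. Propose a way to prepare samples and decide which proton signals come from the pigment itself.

Solution. The task is to establish membership from a bulk sample. Whatever coats a solid enters the measurement with it, and if the solid barely dissolves, a slight coating can dominate. Here the granule stands where the interface or alga stood, and residual tissue compounds take the place of silica or selenite. Accepting every peak could make the melanin seem richer in aromatics and protein than it is. Repeated washing carries over from the algae, though there is no reason to borrow their phosphate.

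Washed neuromelanin is known to release such mimics into its first DMSO extract, including one at 7.2 ppm. Iris pigment needs testing for the same behaviour. Stir 1 mg very slowly in 0.7 mL for 48 hours, centrifuge, and record the clear liquid with water suppression, initially for 8,000 scans. Put the same pellet through two or three further rounds. Then measure diffusion by DOSY, starting with 200 ms and 32 gradient strengths. Provisionally assign signals that persist and diffuse slowly, and exclude those that wash away.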